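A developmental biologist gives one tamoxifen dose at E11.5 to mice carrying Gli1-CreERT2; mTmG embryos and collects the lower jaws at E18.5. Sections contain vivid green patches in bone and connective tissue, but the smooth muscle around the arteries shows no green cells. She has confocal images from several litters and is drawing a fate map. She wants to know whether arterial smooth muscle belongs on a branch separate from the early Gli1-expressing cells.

Compare a second reporter within the same litters before drawing that branch. The reason follows from how a labeled patch arises.

Suppose N driver-expressing progenitors supply a compartment, and each recombines independently with probability p. The chance that none is marked is (1 − p)^N. When Np is well below one, the compartment usually looks empty, although a neighbor with many more founders still contains brilliant patches.

Brightness appears nowhere in that expression. After a short pulse, p depends on the reporter and can differ more than tenfold between Rosa26 alleles. An empty compartment could therefore reflect either no founders or a low p.

To vary p while holding tamoxifen exposure steady, cross driver heterozygotes to R26R-EYFP/mTmG mice. Measure labeled cells over live cells by flow cytometry, and calculate the ratio between reporters within each of several litters. Their ranking must be measured for this driver. Then search thick sections from the more efficient reporter, stained with anti-GFP and a smooth muscle marker, alongside tamoxifen-free controls. Until then, a contribution cannot be excluded.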